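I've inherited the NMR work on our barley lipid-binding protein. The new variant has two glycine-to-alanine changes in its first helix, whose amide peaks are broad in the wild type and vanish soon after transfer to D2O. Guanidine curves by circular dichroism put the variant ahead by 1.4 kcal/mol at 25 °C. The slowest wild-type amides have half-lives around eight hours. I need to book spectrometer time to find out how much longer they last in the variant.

Before converting that energy into tenfold slowing, I should consider where the changes sit. Broad, poorly protected amides suggest a helix that opens by itself. Firming it up could move the CD curve, which counts all helices, while leaving core opening almost untouched. A smooth two-state fit wouldn't reveal that. So tenfold is my likely upper limit, and I'll prepare for hardly any slowing.

Both samples get identical series of two-dimensional spectra, packed between 2 and 24 hours, with a few over the following days in case I'm wrong. I want rates good to about 5%. Quick one-dimensional spectra straight after mixing should catch the first helix, where the bigger change probably lies.

Provided exchange is EX2, I'll divide each intrinsic rate by the observed rate to get protection factors, then take RT ln(PF_variant/PF_wild-type). Only the best-protected amides count toward global stability.

There isn't much precedent for this, so I'll match buffers and rule out oligomers before interpreting any gap. Sharper first-helix peaks and slower proteolysis would support a local effect.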